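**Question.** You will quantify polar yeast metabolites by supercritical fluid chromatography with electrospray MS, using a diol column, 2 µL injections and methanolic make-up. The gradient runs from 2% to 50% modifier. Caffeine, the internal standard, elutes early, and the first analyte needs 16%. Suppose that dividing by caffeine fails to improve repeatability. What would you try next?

**Model answer.** The reference experiences conditions that the analytes escape, and a reference that varies for its own reasons adds error. Similarly, in protein pull-downs, dividing by recovered bait protein misleads when bait recovery itself depends on binding.

Here caffeine emerges in mostly CO2, where areas can be erratic despite make-up flow and reproducible retention, probably from a pulsing spray. Every ratio inherits that scatter, obscuring small metabolic differences.

I would start near 12%, a few points below the first analyte, allowing for gradient delay. Since the benefit needs verifying, I would inject spiked extract six times at each start and compare the scatter of raw areas and ratios. Early analytes must stay resolved. If caffeine no longer clears the solvent front, I would substitute a standard eluting among them.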